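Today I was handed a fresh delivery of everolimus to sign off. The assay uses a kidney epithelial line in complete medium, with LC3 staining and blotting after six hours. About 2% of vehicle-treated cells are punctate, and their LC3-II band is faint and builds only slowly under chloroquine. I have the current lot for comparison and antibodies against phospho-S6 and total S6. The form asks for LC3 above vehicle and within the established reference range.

Before using the form, I should check that a rise is the right expectation. An active mTOR inhibitor can lower LC3 when cells already have high autophagic flux, with a large pool of autophagosomes that faster clearance can drain. That would concern me if a third or more of the untreated cells were punctate.

Here only about 2% are, and the slow accumulation under chloroquine tells me that little LC3-II is passing through. Basal flux is low, so the ordinary criterion fits and I will use it as written.

I will treat matched subconfluent cultures with vehicle, the current lot and the new delivery, keeping the routine chloroquine controls. I will count at least 200 cells per condition and normalise LC3-II to actin. The delivery passes if puncta and LC3-II rise above vehicle into the reference range and phospho-S6 drops relative to total S6 without chloroquine. If the current lot responds and the new one does not, I will hold the delivery and retest it.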